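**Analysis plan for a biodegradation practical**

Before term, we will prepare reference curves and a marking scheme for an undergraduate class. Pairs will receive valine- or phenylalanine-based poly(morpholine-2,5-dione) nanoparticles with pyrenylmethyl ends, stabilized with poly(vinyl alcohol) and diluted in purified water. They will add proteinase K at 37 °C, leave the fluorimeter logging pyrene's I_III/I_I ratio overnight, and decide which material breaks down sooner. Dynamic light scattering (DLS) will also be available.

The scheme will expect a rise from roughly 0.6, a peak and a partial reversal, although students will probably predict a decrease. We will confirm direction using phenylalanine particles with and without 2 mM NaOH for 24 hours at 37 °C, alongside DLS. Answers equating the peak with complete digestion will lose credit, because about a third of the count rate is still present. Provided the control rises and loses counts while blanks stay level, the earlier peak will identify the faster polymer. Failing that, the class will rank by DLS.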